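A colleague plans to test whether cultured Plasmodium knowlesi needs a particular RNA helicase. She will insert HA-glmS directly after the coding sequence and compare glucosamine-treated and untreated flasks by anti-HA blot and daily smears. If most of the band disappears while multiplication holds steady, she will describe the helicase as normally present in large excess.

That conclusion needs the unmodified parent as its reference. At P. falciparum pfut, the same cassette lifts expression over twofold, leaving protein close to normal even after most is removed. Whether this helicase behaves similarly needs checking, and anti-HA cannot show it.

She should follow growth in parent and tagged lines, each with and without glucosamine, and probe stage-matched samples with an antibody against the native helicase. After loading correction, she should divide the treated tagged signal by the untreated parental signal. I would approve the claim only if that ratio is low and growth stays normal.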